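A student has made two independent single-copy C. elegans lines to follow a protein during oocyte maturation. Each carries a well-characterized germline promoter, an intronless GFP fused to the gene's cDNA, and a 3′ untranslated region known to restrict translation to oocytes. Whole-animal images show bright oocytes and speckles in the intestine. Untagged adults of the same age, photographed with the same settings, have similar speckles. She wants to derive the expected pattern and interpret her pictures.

Fluorescence in a worm image is the sum of light from the tag and light that the tissue emits by itself. The tag appears where its gene is transcribed and its RNA is translated, unless the protein moves. The analysis follows from taking these contributions in turn.

1. Identify what can drive transcription. This includes the promoter and any enhancers carried with the coding region. When a genomic coding region retains native introns, a germline construct can also be expressed in the intestine, even if it encodes an oocyte protein. GATA-factor sites in those introns are a possible, untested explanation. Such a construct calls for an intron scan and a broader prediction.

2. Check whether that contribution exists here. The student used cDNA and intronless GFP, so there are no native introns. Their total length L is zero, and there is nothing to scan or replace. The promoter's established germline pattern is the appropriate starting point.

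3. Apply translational control. The untranslated region narrows that pattern to oocytes, so the ordinary prediction of oocyte fluorescence stands.

4. Separate tag from background. In tagged animals, intestinal intensity is I = T + A, where T comes from the tag and A is autofluorescence. In age-matched untagged animals imaged identically, T is zero, so their mean estimates A. It follows that T is approximately the tagged mean minus the untagged mean.

5. Judge that difference against the variation among untagged animals, using an exposure long enough to show dim tissue. Constructs without native introns can be misexpressed for other reasons, so this routine comparison remains useful. Similar speckles in both lines and the controls are what gut granules should produce, and a difference within control variation means no detectable intestinal GFP.

The student can therefore read the oocyte signal as her fusion and the matching speckles as autofluorescence. She can proceed with her maturation experiment without rebuilding the construct.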